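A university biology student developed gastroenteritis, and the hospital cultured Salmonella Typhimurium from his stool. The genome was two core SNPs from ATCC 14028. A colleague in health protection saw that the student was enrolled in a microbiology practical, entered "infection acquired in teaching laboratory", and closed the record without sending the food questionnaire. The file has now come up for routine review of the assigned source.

The class is a reasonable lead, but the file does not establish it as the source. The 14028 lineage also occurs in livestock, produce and rivers, and those isolates can match stocks exactly. A distance of two SNPs fits classroom infection, community infection or a hospital mix-up.

Reopen the record and start by asking whether the class actually used this strain, and on what dates relative to his illness. Ask each laboratory that processed the stool about its controls too. Send the food questionnaire, adding animal contact and household laboratory links, and seek an independent culture, preferably of a fresh specimen.

Then compare the full assembly, cleared of extraneous DNA, with the reference and any teaching stock. An engineered marker would indicate laboratory origin, whereas a newly acquired natural plasmid or prophage would favour time outside. Expect to find neither, in which case the other evidence must decide. Check the provenance of close database matches without assuming that they share his source.

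Until then, keep him as a provisional case and change the source to unresolved.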